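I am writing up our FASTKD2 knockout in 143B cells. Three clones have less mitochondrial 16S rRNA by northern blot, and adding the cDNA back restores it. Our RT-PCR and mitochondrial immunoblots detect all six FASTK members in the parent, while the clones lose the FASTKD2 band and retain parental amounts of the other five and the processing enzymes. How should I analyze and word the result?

Treat this as a straightforward single knockout. I would hesitate if the starting cells might lack the target or a paralog, because you could then be deleting a silent gene or studying a double deficiency. Some HAP1 stocks lack FASTKD2, although the evidence is mixed across laboratories and each stock needs checking against a positive line. I would also hesitate if a relative had risen or fallen after editing. Your measurements show a complete family beforehand and only FASTKD2 missing afterward, so go ahead.

1. Divide each 16S signal by a nuclear-encoded RNA loading control from the same lane.

2. Express that ratio relative to the parent on the same blot.

3. Plot each clone and its rescue separately, showing variation across independent cultures.

4. Include your existing expression panels so that readers can see the background.

You can write that FASTKD2 loss lowers steady-state 16S rRNA in 143B cells and that re-expression reverses the decrease. Keep the statement to RNA abundance unless you also measure mitochondrial protein synthesis.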